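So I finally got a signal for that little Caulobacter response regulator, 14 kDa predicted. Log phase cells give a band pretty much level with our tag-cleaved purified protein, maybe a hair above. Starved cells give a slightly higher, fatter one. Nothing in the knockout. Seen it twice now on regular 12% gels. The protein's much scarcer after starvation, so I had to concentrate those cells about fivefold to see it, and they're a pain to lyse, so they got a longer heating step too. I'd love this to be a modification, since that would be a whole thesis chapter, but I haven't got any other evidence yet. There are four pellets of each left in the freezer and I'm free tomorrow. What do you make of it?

My best bet is that the more concentrated lysate is slowing your protein. The knockout supports the band's identity, but the shift needs testing. In order of likelihood, I'd consider these causes:

1. Lysate itself can slow a small protein, which may also explain why your log band sits a hair above the standard. Fivefold more material brings extra protein, salt and DNA, and could broaden and slow the band further. Loading less or cleaning up by methanol/chloroform precipitation may fix that.
2. Longer heating can alter proteins, especially if urea is present. Sonicate instead, and heat everything identically.
3. A real modification remains possible, although the obvious one, aspartate phosphorylation, is unlikely to survive boiling.

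Tomorrow, thaw one pellet of each and use a 15% or Tricine gel, since 14 kDa runs near the front on 12%. Run both samples prepared as before, log lysate given the longer heating, and a mixture of log and starved lysates with similar signal from each. Add purified protein alone and spiked into starved lysate, keeping the full starved load in both mixtures. If you have knockout lysate, spike that too before adding sample buffer, matching the starved load and band intensity. That lane shows where unmodified protein runs in this much lysate.

If the added protein moves up to the starved position as one band, the lysate is responsible. If heating alone shifts it, that's your cause. A doublet in the mixtures, with no heating effect, suggests a real difference.

In that case, use the remaining pellets for Phos-tag gels with cold, unboiled lysates, or immunoprecipitation and mass spectrometry for stable modifications.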